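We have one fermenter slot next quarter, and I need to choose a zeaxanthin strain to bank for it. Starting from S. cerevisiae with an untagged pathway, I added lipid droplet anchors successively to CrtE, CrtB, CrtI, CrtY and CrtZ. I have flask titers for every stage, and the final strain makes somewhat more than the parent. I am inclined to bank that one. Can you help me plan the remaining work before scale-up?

Hold off on banking, because your best producer may not have been built yet. CrtZ was only ever anchored alongside four other fusions. Droplet proteins appear to compete for space, and a crowded strain can make less than half as much as the best single fusion. A cumulative series also mixes up crowding with harm from each tag.

1. Rank the substrates by preference for oil. For doubtful cases, calculate ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), correcting for ionization at cytosolic pH. More negative values favor oil, with no fixed cutoff. CrtZ, which uses β-carotene, is a sensible first candidate.

2. Return to the parent and anchor CrtZ alone in each orientation. Make the anchors by removing one arm of a droplet protein's hairpin. Retain the hinge with its proline and positive residues, or the fusion will stay cytosolic. Use a terminus CrtZ tolerates.

3. Compare those two strains with the parent and with CrtE alone facing the cytosol. Keep CrtE outward because its substrates are soluble, and leave the middle enzymes for later. If you have just one anchor, try it on each enzyme separately.

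4. Confirm targeting by microscopy. Then treat gentle lysates with proteinase K and blot. Outward cargo should disappear, while protection supports, without proving, an inward orientation.

5. Combine only the fusions that helped, and run them beside both the parent and the best single fusion. Blot each protein alone and in combination. Lower abundance suggests competition, particularly if enlarging the droplets with oleic acid recovers some titer.

The evidence covers few pathways, and some labs find that combinations match or slightly beat single fusions, so let that last comparison decide. Bank its winner, even if it carries only one anchor.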